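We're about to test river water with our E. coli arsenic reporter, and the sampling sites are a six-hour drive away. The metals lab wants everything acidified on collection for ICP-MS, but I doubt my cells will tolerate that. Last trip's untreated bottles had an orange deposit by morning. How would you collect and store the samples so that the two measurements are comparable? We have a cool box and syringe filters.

I'd filter on site, acidify the samples for both measurements, and neutralise the reporter's portion just before the assay. The orange deposit is almost certainly iron oxyhydroxide, which pulls arsenic out of solution. Cooling alone won't reliably prevent it, but acid will.

At each site, rinse a 0.45 µm filter with a few millilitres of river water, then immediately filter about 100 mL into an acid-washed plastic bottle. Bring it below pH 2 with trace-metal-grade nitric acid, usually 2 to 5 mL of concentrated acid per litre. Split it into two bottles and keep them cold and dark. Both methods then start from the same dissolved arsenic. If you also want total arsenic, acidify an unfiltered bottle for digestion. Take a field blank and a few duplicates, and record the original pH.

Run the bioassay within a couple of days. Iron can precipitate again on neutralisation, so add the sample directly to medium buffered with about 100 mM MOPS, with a predetermined amount of NaOH if needed, and add the cells straight away. Check that the final pH is near 7, and make your standards in the same acid. If it still turns orange, try citrate at around 1 mM to hold the iron in solution, including it in the standards.

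Keep phosphate low, since it competes with arsenate uptake, and run both arsenite and arsenate curves. The reporter usually responds better to arsenite, whereas ICP-MS counts everything, so some disagreement may be real. Spike a portion of each sample with known arsenic, and if recovery falls outside roughly 80 to 120%, dilute it or use standard additions.

If the cells struggle with the neutralised samples, or you need to preserve speciation, use a separate filtered bottle with EDTA in slight excess over the iron, checking that the cells tolerate that too. Rehearse with spiked local water before you go, and take spare filters, because they clog quickly.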